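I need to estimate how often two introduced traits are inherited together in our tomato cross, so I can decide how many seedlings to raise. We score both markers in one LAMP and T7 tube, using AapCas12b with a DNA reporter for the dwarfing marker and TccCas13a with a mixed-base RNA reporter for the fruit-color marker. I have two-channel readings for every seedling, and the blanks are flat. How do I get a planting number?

Most people would divide the number of plants wanted by the double-positive fraction. That fraction may be inflated, because activated AapCas12b can cut your RNA reporter even though blanks stay flat. This varies between assays, so first run abundant dwarfing-only DNA.

If the color channel remains at baseline, do the division and add a margin. If it rises, restrict TccCas13a to an internal control and switch the color marker to HheCas13a with poly(U), which AapCas12b spares. Confirm usable one-pot signal and a clean dwarfing-only result, then retest your double positives before calculating.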